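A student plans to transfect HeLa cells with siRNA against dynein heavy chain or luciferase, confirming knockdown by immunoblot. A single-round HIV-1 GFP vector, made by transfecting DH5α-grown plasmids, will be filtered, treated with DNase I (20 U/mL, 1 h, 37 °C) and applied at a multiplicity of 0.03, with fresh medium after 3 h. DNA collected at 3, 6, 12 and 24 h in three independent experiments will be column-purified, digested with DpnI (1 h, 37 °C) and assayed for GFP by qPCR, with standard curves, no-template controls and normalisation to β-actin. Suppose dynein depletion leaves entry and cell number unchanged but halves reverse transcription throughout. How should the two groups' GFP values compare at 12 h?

At 12 h, normalised GFP DNA in dynein-depleted cells should be about half the luciferase control value.

Leftover plasmid also contains GFP and, if abundant, would push the ratio towards one. However, DNase destroys free plasmid in the stock, the medium change removes unbound inoculum, and DpnI cuts the Dam-methylated DNA made by DH5α, eliminating further template wherever the amplicon spans a GATC site. New reverse transcripts lack this methylation and survive. By 12 h they are near their peak, so residual plasmid should contribute little. With entry and cell number equal, the GFP-to-β-actin ratio follows the halving of reverse transcription.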